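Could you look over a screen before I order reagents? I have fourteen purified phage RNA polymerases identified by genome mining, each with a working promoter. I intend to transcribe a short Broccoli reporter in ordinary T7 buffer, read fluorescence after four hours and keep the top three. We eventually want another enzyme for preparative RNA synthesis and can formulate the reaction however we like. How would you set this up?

Run all fourteen at pH 6.5 as well as 7.5, and choose your three on each enzyme's stronger reading. Some relatives of T7 and SP6 peak near 6.5, where their aptamer fluorescence is about two to six times that in standard conditions. Your current design would miss that signal, and so would extending it only to pH 7, where the boost has mostly faded.

Keep the matched promoters and add T7 reference wells. Four hours at 37 °C with a 240-nucleotide Broccoli template and 10 µM DFHBI-1T is a workable assay. Order a buffer that controls pH at 6.5, as Tris is weak below 7.

Then see whether the improvement reaches your own RNA, because a bright reporter can coexist with long transcripts that are mostly not intact. Run your template side by side at measured pH 6.5 and 7.5 in a single buffer. Bis-Tris propane is one to try, adjusting as needed. Put equal reaction volumes on a denaturing gel, and commit to the enzyme and pH with the best full-length yield.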